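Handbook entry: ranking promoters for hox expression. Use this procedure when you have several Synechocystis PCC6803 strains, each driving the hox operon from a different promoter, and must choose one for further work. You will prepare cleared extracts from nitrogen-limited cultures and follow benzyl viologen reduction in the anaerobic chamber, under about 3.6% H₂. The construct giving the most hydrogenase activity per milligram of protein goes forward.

Untreated extract stops reducing the dye, on balance, after about 30 minutes, even inside the chamber. A ranking built on those traces may reflect handling as well as expression. Steps 1 to 3 matter most.

1. Keep every sample away from air. A few seconds of exposure removes about 90% of the initial rate, with or without glutathione, which could put your best promoter last.

2. Desalt each extract into anoxic buffer, allowing for roughly fivefold dilution. This raises the rate, although by itself it only postpones fading to about 100 minutes.

3. Add reduced glutathione (GSH) to 2.5 mM. Combined with desalting, it roughly doubles the maximal rate and sustains reduction beyond two hours. For unexposed extract, 2.5 mM cysteine or 1.25 mM DTT serves equally well. Avoid oxidized glutathione, which lowers the rate.

4. Assay equal protein at 30 °C with 1 mM benzyl viologen in 50 mM phosphate and 10% glycerol, pH 6.8. These are the conditions in which the benefit is known to hold.

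5. Before screening, follow one extract for 200 minutes with neither treatment, each alone and both. Include your usual NADH or dithionite activation, because the recipe has not been shown to beat either.

6. Run a thiol-only blank to reveal background reduction, and subtract matched hydrogen-free blanks, because NADH and dithionite can drive dye reduction without hydrogen.

7. Replace any extract that meets air. With GSH it needs about two anoxic hours to regain just a quarter to a half of the unexposed maximum. Reserve 10 mM GSH for salvaging such samples, and leave them out of the ranking.

8. Choose the combination if it wins in step 5, a single treatment if that equals it, or your usual activation if it does at least as well. Prepare all strains that way, and rank the promoters by corrected maximal rate per milligram.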